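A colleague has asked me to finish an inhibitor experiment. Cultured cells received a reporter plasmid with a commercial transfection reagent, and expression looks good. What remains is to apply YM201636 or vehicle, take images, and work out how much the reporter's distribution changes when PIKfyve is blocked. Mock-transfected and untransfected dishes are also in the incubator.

My instinct is to replace the medium with drug medium, but the transfection changes things. This compound can precipitate on meeting residual reagent, and one aspiration will not clear that. A small reporter shift might then just reflect a small dissolved dose.

**Three washes, at minimum, come first**, however many days ago my colleague transfected these dishes. For a 35 mm dish, each wash is about 2 mL of warm complete medium without drug, rocked and drawn off, with no drying between rounds. Every control gets identical handling. Only afterward do I add inhibitor, made up in reagent-free medium, and begin timing.

I want two checks, since this precaution comes from something seen at the bench and never quantified. First, do treated dishes show particles that transfected vehicle dishes lack, either at dosing or before imaging? Second, does the same drug medium vacuolate mock cells less than untransfected cells? Merely finding vacuoles would prove only partial activity. A yes to either question sends me back for more washing before I consider a higher dose.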